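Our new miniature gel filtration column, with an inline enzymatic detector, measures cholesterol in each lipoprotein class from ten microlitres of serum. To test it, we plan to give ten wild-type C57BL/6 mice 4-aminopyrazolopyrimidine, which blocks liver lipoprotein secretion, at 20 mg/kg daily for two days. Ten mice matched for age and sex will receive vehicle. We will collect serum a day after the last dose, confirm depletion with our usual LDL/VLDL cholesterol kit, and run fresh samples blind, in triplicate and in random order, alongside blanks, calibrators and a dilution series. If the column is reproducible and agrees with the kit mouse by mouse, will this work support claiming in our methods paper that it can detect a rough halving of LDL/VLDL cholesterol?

Aminopyrazolopyrimidine reduces hepatic lipoprotein secretion without abolishing it, and the intestine also contributes particles, so treated mice should retain some LDL/VLDL cholesterol. The fall may be larger or smaller than half and will vary between animals. That does little harm, because the kit measures the depletion actually achieved in each mouse, while the dilution series tests the response to known proportional changes. The claim does not depend on the drug delivering exactly fifty percent.

Wild-type mice carry most of their cholesterol in HDL, leaving a small LDL/VLDL signal. At an illustrative 15 mg/dl, ten microlitres contains 1.5 µg, and a halving leaves about 2 nmol. That is within reach of enzymatic detection, and the blanks, calibrators and dilutions would expose a detection floor. Poor sensitivity would also spoil the reproducibility and agreement on which the claim is conditional.

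The large HDL pool could spill into the LDL window, and the drug can lower HDL too. If a tenth of a 60 mg/dl HDL peak were misassigned, a true 15 would read as 21. Halving HDL alone would bring that to 18, a fall of only 14%, well short of mimicking a halving. Overlap large enough to do so would be evident in the chromatograms. Such kits also normally separate lipoproteins chemically rather than by size, making matching errors across twenty mice unlikely.

Animal variation is manageable as well. With a coefficient of variation of 25% and ten mice per group, the standard error of the difference is at most about 11% of the control mean, so a halving is more than four standard errors. Triplicates estimate analytical noise separately, and fresh samples run blind in random order protect against storage effects, drift and biased peak integration.

Yes, reproducible measurements that agree with the kit mouse by mouse, backed by the dilution series, would support the modest claim of detecting a rough halving. Confidence in the design is high, and the work should proceed as planned.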